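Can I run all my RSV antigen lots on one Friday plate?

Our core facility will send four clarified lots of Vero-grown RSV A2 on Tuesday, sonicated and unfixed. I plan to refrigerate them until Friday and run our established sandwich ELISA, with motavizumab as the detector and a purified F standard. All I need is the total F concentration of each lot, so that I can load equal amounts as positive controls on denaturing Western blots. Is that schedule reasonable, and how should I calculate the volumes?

Yes, run them together on Friday.

Storage of this kind matters when an experiment needs F in its prefusion form. Unfixed, Vero-grown A2 can start with little prefusion F, especially after sonication, and loses almost all of it within three days at 4 °C. That loss is selective for the prefusion-specific epitope. Motavizumab binds both prefusion and postfusion F, and you want only the total, for samples that you will denature anyway. Your usual procedure is therefore the right one.

1. Keep the four lots capped at 4 °C, and handle them under your normal containment for live RSV.
2. Coat and block the plate according to your established protocol.
3. Mix each lot gently and make a dilution series in duplicate. Put a series of the F standard and some blank wells on the same plate.
4. Incubate, wash, detect with motavizumab and develop as usual. Subtract the blank from every reading.
5. Choose an absorbance in the linear range of the curves. Find the standard concentration that gives that absorbance, and the dilution factor at which each lot gives it.
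6. Multiply the two. Total F in the lot equals the standard concentration times the lot's dilution factor. For example, if the standard reached your chosen absorbance at 20 ng/mL and a lot reached it at 1:100, that lot would contain 2,000 ng/mL, or 2 ng/µL.
7. Divide the mass you want in each lane by that concentration. In this example, 20 ng of F would take 10 µL.

Report the values as total F, bring the samples to equal volume, add sample buffer and load your gels.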